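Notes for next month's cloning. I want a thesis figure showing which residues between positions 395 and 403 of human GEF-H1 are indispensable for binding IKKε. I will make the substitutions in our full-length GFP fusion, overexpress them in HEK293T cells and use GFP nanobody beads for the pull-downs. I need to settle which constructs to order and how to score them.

Ordinarily I would call each nonbinding alanine mutant indispensable, but that would misclassify S399. S399A loses IKKε at least partly by raising inhibitory S886 phosphorylation, and binds again once S886A is added. The neighboring positions need their own check. I will therefore order each substitution with and without S886A, and run them beside wild type and S886A alone. I will measure IKKε and phospho-S886 relative to captured GFP, scoring singles against wild type and doubles against S886A. Wherever some binding comes back, my figure will say "not essential, may contribute."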